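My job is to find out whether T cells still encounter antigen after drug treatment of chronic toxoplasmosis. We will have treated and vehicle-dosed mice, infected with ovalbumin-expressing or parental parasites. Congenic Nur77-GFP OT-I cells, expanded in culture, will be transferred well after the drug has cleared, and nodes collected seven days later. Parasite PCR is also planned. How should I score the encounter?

Direct drug effects on the donors would be the obvious concern, but the drug will be gone before they arrive.

What matters more is that I may be claiming an absence from an indirect sign. An assay that can't tell presence from absence under the working conditions will make any treatment look successful.

The built-in reporter is the tempting sign here. Yet even without treatment, expanded cells at day seven can show equal GFP in the two infections, for no established reason. I could credit the drug with removing antigen that is still there. PCR won't rescue me, because nodes can be full of divided donors when parasite DNA outside the brain is scarce.

I'll score division, adding CellTrace Violet to the expanded cells just before transfer and counting the percentage of congenic donors that lose it completely. Within each treatment arm, I'll subtract the parental-strain mean. Vehicle mice should give around 50% against 10%, which would confirm that the assay is working. The treated result is unknown, but a reproducible excess over treated parental controls will mean that antigen is still being recognised.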